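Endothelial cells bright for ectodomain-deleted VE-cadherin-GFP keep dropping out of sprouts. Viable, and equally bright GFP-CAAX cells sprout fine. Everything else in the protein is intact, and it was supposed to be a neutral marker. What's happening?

Your marker is very likely a dominant negative. It cannot bind neighboring cells, but its intact tail still binds p120, beta-catenin and plakoglobin. At high levels it competes with endogenous VE-cadherin, which is internalized and degraded when deprived of p120. Bright cells then lose their grip on their neighbors and drop out. Your GFP-CAAX control makes GFP burden and phototoxicity unlikely.

The quickest check is to stain a mosaic monolayer with an antibody against the deleted extracellular region, so that you see only endogenous VE-cadherin. Expect weaker junctional staining as GFP rises. For a firmer test, disrupt both the p120 and beta-catenin binding sites and compare sprouting at matched surface brightness. Rescue would implicate the tail, although that mutant won't faithfully report cadherin behavior.

The replacement depends on what you need to see:

1. For VE-cadherin dynamics, I'd use the full-length protein with a C-terminal monomeric GFP or mNeonGreen. Deliver it by lentivirus under a modest promoter such as PGK, at a multiplicity around 0.3, and sort for low expressers, since excess functional cadherin can also restrict rearrangement.
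2. For cell outlines and tracking, keep GFP-CAAX, which already works in your assay.
3. For a few hours of junction imaging without cloning, try a directly labeled, non-blocking VE-cadherin antibody, such as 55-7H1 for human cells. Check gel penetration and sprouting first, and avoid blocking clones such as BV9.
4. If even low expression disturbs sprouting, tag endogenous CDH5 in an expandable line or iPSCs. In primary cells, knockdown through the untranslated region with tagged rescue is more practical.
5. If you need a bright, passive position marker, try replacing the tail with GFP and deleting only EC2 through EC4. This removes catenin binding while keeping EC1 for sideways pairing with endogenous cadherin. It is a neuronal cadherin-2 design that may not transfer, so confirm colocalization and co-immunoprecipitation with full-length VE-cadherin. It cannot directly report tail-dependent turnover.

Validate the replacement by mixing labeled and control cells 1:1 in spheroids and scoring their shares of tip and stalk positions at about 24 hours. A neutral marker should match the input ratio, with no trend with brightness. Treat existing data from the deletion construct cautiously, including the dim cells, since staying in a sprout doesn't guarantee normal junctions.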